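An identifier is only known to be exclusive among the populations it was tested against. Today's reading concerned mice inoculated with Staphylococcus aureus. Standard typing recognises the strain by seven conserved genes, but purchased animals may already harbour bacteria that match at all seven. Those residents get counted too, and an inoculation that never took looks successful.

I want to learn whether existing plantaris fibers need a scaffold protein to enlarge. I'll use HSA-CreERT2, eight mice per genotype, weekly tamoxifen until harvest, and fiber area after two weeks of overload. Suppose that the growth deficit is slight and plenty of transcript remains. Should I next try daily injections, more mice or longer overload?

Daily injections might give me a similarly false success. My typing scheme is the skeletal actin promoter, and my unintended matches are satellite cell progeny, which activate it as they differentiate. Tamoxifen during overload seems able to delete the gene in them, probably before they fuse. A stronger phenotype could then be theirs, while I credited the fibers. Screening beforehand helps with resident bacteria, but would miss cells that appear after surgery.

I should treat the driver as fiber-specific only while satellite cells are dormant. So even the weekly doses go: I'll inject on days −18 to −14 and confirm deletion in unoperated muscle. Since other groups' findings conflict, I'll check recombination in sorted myogenic cells, including differentiating ones, around day 5. Then I'll use in situ hybridization to measure how much transcript fusion returns to the fibers.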